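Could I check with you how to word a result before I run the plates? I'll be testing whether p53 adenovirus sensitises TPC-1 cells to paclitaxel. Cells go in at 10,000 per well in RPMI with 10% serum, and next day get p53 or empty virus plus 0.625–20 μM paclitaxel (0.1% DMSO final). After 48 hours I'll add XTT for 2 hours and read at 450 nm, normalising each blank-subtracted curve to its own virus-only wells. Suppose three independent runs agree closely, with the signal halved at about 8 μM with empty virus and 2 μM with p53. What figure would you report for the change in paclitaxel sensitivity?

Let's follow the paclitaxel into the well. It arrives with 0.1% DMSO, which is usually well tolerated and is the same across doses and viruses. To produce this shift, the solvent would have to harm p53-treated cells substantially and selectively, which is unlikely. Including it in the virus-only wells also cancels its direct effect.

Next, some drug binds serum or plastic, and some may precipitate at the highest doses. Both arms share those losses, so they cannot create the separation, although we should treat the concentrations as nominal.

Finally, the remaining cells reduce XTT to a soluble dye, with no extraction step to lose it. Normalising each curve to its own virus control removes the effect of virus alone. What remains is metabolic signal, which reflects arrest as well as death, so we should name the endpoint in the claim.

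Dividing 8 by 2, we would report about fourfold sensitisation: “p53 adenovirus lowered the apparent paclitaxel IC50 from approximately 8 to 2 μM relative to empty virus in a 48-hour XTT assay.”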